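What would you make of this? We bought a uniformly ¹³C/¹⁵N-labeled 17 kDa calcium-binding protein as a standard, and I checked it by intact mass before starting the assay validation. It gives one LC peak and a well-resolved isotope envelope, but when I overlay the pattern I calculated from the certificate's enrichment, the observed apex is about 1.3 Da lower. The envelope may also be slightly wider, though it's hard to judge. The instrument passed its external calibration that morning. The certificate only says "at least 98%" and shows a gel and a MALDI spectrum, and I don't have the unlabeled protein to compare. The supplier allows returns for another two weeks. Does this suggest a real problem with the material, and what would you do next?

This looks like good material, and I'd expect to keep it. A 17 kDa protein contains roughly 950 carbons and nitrogens, so a 1.3 Da shift corresponds to only about 0.14 percentage points of enrichment. If you simulated 98%, that implies about 97.9%, which is too close to call a failure from an apex. The envelope is around 10 Da wide at half height, and its top peaks are so similar that noise can easily move the maximum by one. Slightly lower enrichment would also broaden it a little.

First, average the scans across the LC peak and compare intensity-weighted centroids for several charge states, then fit the whole envelope with enrichment free to vary. Check that you used the exact construct and compared neutral mass with neutral mass, since a singly protonated prediction would account for 1 Da. If the protein has cysteines, a disulfide would remove 2 Da, which reduction will reveal. Calibration is unlikely to explain a shift of about 75 ppm.

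The decisive check is a tryptic digest, which you can finish well within the return window. Digest a few micrograms with 1 to 2 mM EDTA or EGTA, because bound calcium can protect these proteins from trypsin. Fit five to ten clean peptides, where the peaks just below the fully labeled one give a sensitive measure of enrichment. This also confirms identity without needing unlabeled protein. Meanwhile, ask the supplier for the lot's measured ¹³C and ¹⁵N values, and whether 98% describes the protein or just the feedstocks.

For your assay, what matters most is a reproducible heavy signal with negligible light contribution. Run the standard alone at its working concentration and check that any analyte signal is below 20% of your intended LLOQ response. I'd return it only for significant light interference, a sequence mismatch or enrichment clearly below specification, say 97%. Otherwise, use the fitted enrichment to choose your ions and start the validation.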